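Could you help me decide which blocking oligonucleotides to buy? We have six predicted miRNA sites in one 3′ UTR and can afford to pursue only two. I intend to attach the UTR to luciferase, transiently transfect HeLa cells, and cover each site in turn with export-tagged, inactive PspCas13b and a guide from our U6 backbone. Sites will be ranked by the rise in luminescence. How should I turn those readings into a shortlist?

Change the guide cassette before you collect the readings. Inactive Cas13b shields miRNA sites less effectively with U6 guides than with U1 guides, so a site that matters can look inert and drop off your list. Confinement of the guide to the nucleus is the likely reason, though it is unconfirmed for Cas13b. No ranking formula will recover a response that the guide was too weak to produce.

Build each construct from about 400 bp of human U1 promoter, an adenosine as the first transcribed base, and a 30-nucleotide spacer with its direct repeat. These replace the snRNA body, leaving neither stem-loop 4 nor the Sm site. Follow them with the native downstream region and 3′ box. Your protein plasmid can stay.

Transfect equal doses in replicate, including a non-targeting U1 guide. Normalise to a co-transfected control luciferase, then divide each site's value by the non-targeting value. Treat flat responses as unresolved, since an individual spacer can still bind poorly. Buy oligonucleotides for the two sites with the largest reproducible increases.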